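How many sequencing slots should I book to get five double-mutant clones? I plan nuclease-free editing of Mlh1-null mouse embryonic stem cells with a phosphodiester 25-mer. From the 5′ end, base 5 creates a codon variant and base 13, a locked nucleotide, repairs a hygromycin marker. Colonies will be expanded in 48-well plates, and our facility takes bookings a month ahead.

Best answer: Your booking depends on how often a change that nobody selects accompanies one that is selected. If the carrier gets clipped during delivery, counting survivors greatly overestimates useful clones. Your variant sits in a stretch that is probably severed by an endonuclease, so expect it in about a tenth of colonies. For a 95% chance of five clones, that means around eighty slots.

Changing the order form is easier. Make the three linkages directly after the variant phosphorothioate: 5–6, 6–7 and 7–8. Position matters, because a terminal block does nothing for retention and one further inward rescues only partly. Adjacent protection can give about 90%, although this is established at just one locus. Check your own fraction in a pilot, then book ten slots if it reaches 70%, and freeze spare colonies.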